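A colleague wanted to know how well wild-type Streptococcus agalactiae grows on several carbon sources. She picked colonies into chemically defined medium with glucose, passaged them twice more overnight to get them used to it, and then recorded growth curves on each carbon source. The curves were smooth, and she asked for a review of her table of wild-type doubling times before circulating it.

Circulated now, the table could credit the wild type with the growth of mutants. One to three overnights in defined medium can enrich cells mutated in fabT, which encodes the fatty acid synthesis repressor. The evidence covers only one strain background and recipe, so she should check her own cultures. She should repeat the assay with cells grown in Todd Hewitt broth, washed twice in sugar-free defined medium, and put straight into the test media. She should then sequence fabT from the whole inoculum and endpoint populations, looking for new or mixed peaks.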